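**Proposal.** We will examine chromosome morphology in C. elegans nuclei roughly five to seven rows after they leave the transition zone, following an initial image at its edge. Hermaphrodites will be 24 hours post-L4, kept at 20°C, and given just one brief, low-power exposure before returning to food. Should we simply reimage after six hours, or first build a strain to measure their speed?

**Review.** Light damage is the obvious concern, but one gentle exposure makes it unlikely. The six-hour figure draws on a stock rule, one row per hour, and such rules mislead when the new subjects differ from the original ones in the quantity being predicted. Expectations from human serum, for example, overstate one transporter's share of cholesterol export to mouse serum.

In the gonad, that mismatch arises in the last 20 rows of pachytene, where speeds drop to 0.8 and then 0.57 rows per hour and journeys take about half again as long. At this age, though, pachytene exceeds 40 rows, and your nuclei cross only its first few. There the rule is a reasonable approximation: even at the local 1.2 rows per hour, they travel about seven rows. Use your existing strain and reimage at six hours.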